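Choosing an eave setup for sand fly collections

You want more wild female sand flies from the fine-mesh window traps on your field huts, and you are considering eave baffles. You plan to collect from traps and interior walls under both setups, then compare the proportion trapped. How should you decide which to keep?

**Risk:** The proportion can rise merely because fewer flies are found indoors. For anophelines, baffles can add about 20 percentage points without a detectably bigger catch. That evidence comes from double 3D-Screen traps at one Tanzanian location, and results are mixed across labs. Check for it in sand flies.

**Action:** Run baffled and open huts simultaneously, rotating setups and sleepers. Tabulate trap, room and total numbers by species and hut-night. Estimate each baffled-to-open ratio with its confidence interval, allowing for hut, sleeper and date. Compare the trap and room ratios to locate the change.

**Is this sure to work?** It will not always give a verdict. Counts expose a shrinking denominator without extra collecting, but sparse catches can leave wide intervals. Nor can counts show whether baffles block entry or redirect entrants, which requires measuring entry and exit.

**Decision:** If the trap interval includes one, record no demonstrated gain, adding that the matter is unresolved if it also includes a useful increase. If it falls below one, record a loss. Switch to baffles for yield only when it lies above one.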